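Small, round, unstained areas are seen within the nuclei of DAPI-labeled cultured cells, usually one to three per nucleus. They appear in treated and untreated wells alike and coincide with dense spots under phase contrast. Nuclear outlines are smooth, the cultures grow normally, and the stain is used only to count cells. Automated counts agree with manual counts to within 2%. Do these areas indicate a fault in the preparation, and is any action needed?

No, the preparation is fine and no action is needed. These areas are almost certainly nucleoli. They are packed with RNA and protein and contain relatively little DNA, so they look dark with DAPI and dense under phase contrast. One to three per nucleus is typical of cultured cells, and their presence in both treated and untreated wells fits a normal structure.

Agreement within 2% of manual counts shows that the software is handling them well, so keep the current staining and analysis settings. If you later measure nuclear area, use the fill holes option on the mask so that the nucleoli are included.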